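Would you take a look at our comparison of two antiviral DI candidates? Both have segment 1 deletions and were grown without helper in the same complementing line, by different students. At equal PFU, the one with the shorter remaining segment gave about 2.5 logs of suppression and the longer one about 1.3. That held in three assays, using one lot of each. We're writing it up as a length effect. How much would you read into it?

I'd read it as a real difference between two lots, but not yet as a length effect. Three assays show that the measurement repeats, while construct, student and preparation are still completely confounded.

The biggest worry is production history. Inoculum and harvest time can change interfering activity per PFU. Because the cells supply PB2, particles lacking the DI segment should still plaque, and they probably accumulate at very low production MOI. Plaques also miss particles that interfere without forming a plaque. Equal PFU may therefore mean quite unequal doses, plausibly enough to explain 1.2 logs.

First compare the students' records, especially MOI, then measure HA and DI copies by RT-qPCR in both lots, with a standard for each construct. Include segments 5 and 8, since less DI RNA relative to those in the weaker lot would suggest segment loss. If the gap disappears at equal DI copies, dose is the likely explanation. Check both for additional deletions, including in other segments, and if they're crude supernatants, pellet or buffer-exchange some to exclude carried-over interferon.

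The deciding experiment is to have one person grow three independent lots of each in parallel, from comparably grown seeds, at the same MOI (0.01 is a reasonable start) and harvest time. Test them blinded as dose-response curves, normalized to both PFU and copies, and treat the lot as the replicate.

Even if the difference survives, two constructs can't separate length from junction position or retained packaging signals. That takes a series, ideally with different deletions of equal length. If you must submit now, say that the shorter candidate's preparation was more potent, state that you tested one lot each, and offer length as a hypothesis.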